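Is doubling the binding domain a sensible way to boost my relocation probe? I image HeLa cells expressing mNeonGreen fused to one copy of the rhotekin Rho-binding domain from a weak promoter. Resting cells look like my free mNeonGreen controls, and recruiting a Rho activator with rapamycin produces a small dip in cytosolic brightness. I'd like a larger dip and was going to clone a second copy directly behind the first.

Clone the second copy as planned and compare the result with your present probe. Direct repeats are a concern with the Cdc42-binding CRIB of WASp, where a pair can settle on the plasma membrane before stimulation even under a weak promoter. Your domain comes from rhotekin, for which repetition does improve relocation. You have no reason to redesign around the WASp problem.

Run the ordinary measurement on both versions. Keep expression low and similar, because surplus unbound probe obscures the dip. Collect baseline frames with your free mNeonGreen control, as you would for any new construct, then add rapamycin and acquire for about five minutes. Remove the background from the cytosolic readings and express the dip as 100 × (1 − after/before).

Make sure the membrane gains signal relative to the cytosol, using a membrane marker because Rho activation can make cells contract. Recruit Cdc42 and Rac activators as routine specificity controls. If the doubled probe gives the deeper dip and passes those checks, use it.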